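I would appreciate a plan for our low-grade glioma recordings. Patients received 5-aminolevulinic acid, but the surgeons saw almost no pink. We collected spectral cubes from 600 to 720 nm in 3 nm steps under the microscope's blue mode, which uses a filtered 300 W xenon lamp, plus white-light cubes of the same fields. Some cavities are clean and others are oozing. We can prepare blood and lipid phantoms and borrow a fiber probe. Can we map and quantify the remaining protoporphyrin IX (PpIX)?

With signals this faint, your background model matters most. Do not require it to decrease. Although brain autofluorescence declines over this range, xenon light seeping through the blue filter adds a reflection that strengthens toward 720 nm and may be larger. Neighboring pixels can slope in opposite directions even after dark subtraction and response correction.

First, solve F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60 for each pixel, where the Pₖ describe photoproducts. Bound a and cₖ below at zero, and **leave b₁ and b₀ unbounded**. Blocking an upward slope widens your error bars and probably pulls small PpIX estimates down. That bias has not been measured, so insert known PpIX signals into blank spectra and see how much each model returns.

Second, look at residuals for normal cortex, glare and phantoms lacking PpIX. The line is a practical choice with no proof of being optimal. Extend it with curvature or a leakage measurement only when systematic misfit persists.

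Third, let each pixel set its own detection limit, since an oozing cavity may need over ten times as much PpIX as a clean one. Calculate s² as the residual sum of squares divided by the number of bands minus the number of coefficients. With design matrix A, the covariance is s²(AᵀA)⁻¹. Multiply the standard error of a by the two-sided 99.99% t value to obtain h. Draw the overlay at opacity max(0, 1 − h/a), leaving it clear where a is zero.

Fourth, convert to concentration by dividing fluorescence by Rx·Rm^p. Here Rx and Rm are calibrated white-light reflectances over 465–485 and 625–645 nm. Treat p = −0.7 and correction-factor limits of 0.2–10 as starting guesses, then establish your own values and scale in phantoms with varied blood and lipid. Be skeptical below roughly 1% blood.

Last, test a dilution series with matched blanks, accepting contrast-to-noise above three, and check against the probe in contact. Clinical experience is slight, and diagnostic accuracy would need separate comparison with histology.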